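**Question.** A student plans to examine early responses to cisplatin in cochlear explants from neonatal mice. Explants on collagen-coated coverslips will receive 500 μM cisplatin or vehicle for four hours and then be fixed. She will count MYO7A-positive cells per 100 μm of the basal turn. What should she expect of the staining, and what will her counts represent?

**Model answer.** The cells are being recognised by one of their own proteins after a toxic treatment. That can mislead, because damaged cells may stop maintaining the protein and be mistaken for absent ones. However, the existing supply must have had time to dwindle.

With 500 μM cisplatin, this has happened by 24 hours. MYO7A is then barely detectable in intact hair cells, probably because protein synthesis is inhibited, and it takes phalloidin and nuclear shape to show that they remain.

This student fixes at four hours, when MYO7A is unchanged even at 750 μM. She should therefore expect treated hair cells to stain as brightly as controls, and her counts to represent the cells present at that time. She can count MYO7A-positive cells in matched basal regions as planned.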